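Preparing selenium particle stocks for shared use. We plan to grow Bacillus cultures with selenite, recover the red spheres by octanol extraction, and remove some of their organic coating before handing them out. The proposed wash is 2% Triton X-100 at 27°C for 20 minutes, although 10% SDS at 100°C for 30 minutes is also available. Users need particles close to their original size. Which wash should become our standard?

The amount of coating removed does not predict which detergent aggregates these particles more. Triton strips less than boiling SDS, yet can cause more clumping. SDS results differ between labs for unknown reasons, from no significant diameter change to stepwise growth as coating is lost, even within one strain.

1. Divide a batch into untreated, water-only, Triton and SDS portions. The water-only portion reveals damage from handling.
2. Pellet the treated portions at 16,000 g for 20 minutes and give each two identical water washes, so that detached material is not counted as coating.
3. Measure diameter, polydispersity and zeta potential in water, because a steady diameter can hide a weakened charge.
4. Confirm aggregates across several electron microscopy fields, since clusters and single spheres can coexist.
5. Assay protein, carbohydrate and lipid per milligram of dry particles, as size cannot tell you what came off.
6. If water-only particles grow, adjust pelleting and resuspension first, since every wash shares those steps. Then adopt a detergent treatment that removes enough coating without further worsening the readings in step 3.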